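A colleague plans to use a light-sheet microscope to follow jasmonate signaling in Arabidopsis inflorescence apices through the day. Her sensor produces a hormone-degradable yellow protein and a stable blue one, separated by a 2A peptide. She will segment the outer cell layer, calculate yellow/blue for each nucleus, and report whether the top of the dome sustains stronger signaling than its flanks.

First put a degron-free version of the sensor through the same light-sheet schedule. It should keep the promoter, fluorophores and linker, with both proteins nuclear.

The plan assumes that only jasmonate makes the ratio vary. Yet one yellow/blue 2A reporter reads low at the center of this meristem with no degron at all. Nobody knows why, or whether her sensor does too, and repeated imaging would simply record a persistent baseline dip many times.

She should check the control's expression in the generation used, process both lines alike, and align the domes on their centers. Next she should divide each image's nuclear ratios by their mean and view the two maps together. This equalizes scale without erasing a dip. She should also verify, on unscaled ratios, that jasmonate lowers only the sensor's value.

If the control is flat, her planned comparison can go ahead. If it dips at the top, she should withhold the claim of strong signaling there until an independent readout supports it.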